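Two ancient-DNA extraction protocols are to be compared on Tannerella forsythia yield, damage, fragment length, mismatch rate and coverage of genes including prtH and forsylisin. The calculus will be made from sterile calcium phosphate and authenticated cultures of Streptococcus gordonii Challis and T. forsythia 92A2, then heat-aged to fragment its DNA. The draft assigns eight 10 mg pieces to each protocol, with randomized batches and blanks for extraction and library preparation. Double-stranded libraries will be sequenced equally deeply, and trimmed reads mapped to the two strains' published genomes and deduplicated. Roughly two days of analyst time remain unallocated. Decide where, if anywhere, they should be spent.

The sequencer will yield reads, and the analysis will count those that align uniquely enough to T. forsythia, along with their lengths and differences from the reference. For these to measure extraction performance, the reads must come from the intended organism, the reference must represent it, and the two arms must differ only in extraction.

In real calculus, related species could contribute reads that inflate yield and mismatch rates. Here the matrix is sterile and the only other organism is S. gordonii, which belongs to a different phylum. Short fragments of conserved genes might align to either genome, but both references are included, and such regions are a small share of the total. The blanks cover contamination introduced in the laboratory. A broad taxonomic screen would have little to find.

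Reference choice could also mislead, because a gene that is absent or divergent in the sampled strain looks like poor recovery, and strain differences look like sequence errors. That would matter for virulence genes such as prtH and forsylisin. However, authenticated 92A2 is being mapped to its own published genome. Any remaining assembly errors or mutations acquired in culture would be shared by both arms, so reassembling the strain is unlikely to change their ranking. Repetitive stretches may favor longer fragments, but that is a real consequence of what each protocol recovers.

Eight pieces per protocol and randomized batches address variation among pieces and processing runs, while equal depth and deduplication make unique yields comparable. Double-stranded libraries miss some very short or damaged molecules, so the result applies to that library method. Likewise, heat ageing imitates centuries of burial imperfectly, but both protocols face the same material, and further computation would not make it more ancient. These define the scope of the comparison without undermining it.

The measurements support the comparison being asked of them, and none of these concerns offers a likely return on extra analysis. Leave the two days unallocated and run the study as drafted.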